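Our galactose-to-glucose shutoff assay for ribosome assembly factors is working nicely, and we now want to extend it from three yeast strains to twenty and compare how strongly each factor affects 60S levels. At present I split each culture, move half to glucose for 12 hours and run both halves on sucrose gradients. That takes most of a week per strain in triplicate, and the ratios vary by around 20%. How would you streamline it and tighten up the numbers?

I'd screen all twenty by 25S/18S rRNA ratio and save gradients for the interesting few.

1. Grow small parallel cultures with wild type in every batch, diluting to stay below OD600 0.6. Replace the galactose halves with one sample just before the shift.
2. Sample at 6 and 12 hours and record doublings, because depletion rates differ. Freeze pellets from three independent days.
3. Extract each replicate set together and run it on a Bioanalyzer or similar. Validate against your three known strains first.
4. Rank factors against wild type in glucose. A promoter swap may already lower 60S despite normal growth, so glucose/galactose ratios can understate the effect. If a strain differs from wild type before the shift, check that a native-promoter copy rescues it.
5. For follow-up gradients, load equal A260 and dissociate the ribosomes in low magnesium, giving just two peaks to integrate. Keep polysome profiles for spotting halfmers.

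If 18S might also fall, add a spike-in per cell and check by northern.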